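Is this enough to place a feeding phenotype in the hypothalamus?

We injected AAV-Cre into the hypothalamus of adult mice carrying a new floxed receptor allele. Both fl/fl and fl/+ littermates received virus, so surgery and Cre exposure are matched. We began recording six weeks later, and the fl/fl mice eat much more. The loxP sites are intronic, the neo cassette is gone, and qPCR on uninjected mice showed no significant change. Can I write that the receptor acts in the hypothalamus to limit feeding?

Measure receptor protein and feeding in fl/fl mice that have never received Cre before you write that.

Your injection is local, but your groups have differed throughout the body since conception. One has a wild-type copy in every cell, and the other relies entirely on engineered copies. If the insertions cripple the gene, fl/fl mice could overeat whatever you inject. An allele built like yours can be nearly null, because introns can hold regulatory and RNA-processing elements, and qPCR can detect RNA that yields no protein. How often this happens is unclear, so test your line.

1. Count the offspring of fl/+ by fl/+ matings. A quarter should be fl/fl. If they are scarce at weaning, genotype embryos.
2. Give fl/+ and fl/fl littermates either AAV-Cre or a matched virus lacking Cre. Record feeding in all four groups at the same ages, including before surgery. The fl/fl group without Cre matters most.
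3. Detect transcript and protein on adjacent hypothalamic sections, before any loss of the relevant cells, and check that the antibody does not recognize related receptors. RNA without protein in fl/fl mice lacking Cre points to a faulty allele. RNA loss after Cre confirms recombination, but does not tie it to feeding.
4. Examine uninjected homozygotes for any defects that the full knockout causes in other organs.

If fl/fl mice have normal protein, anatomy and feeding until they receive Cre, you have support for a requirement in the recombined cells, which you should map with a reporter. If they already overeat somewhat, credit local deletion with the extra intake only, and report the weakened allele. If they overeat equally with either virus, report a constitutive hypomorph. That is still a useful loss-of-function line, but placing the effect in the hypothalamus will take a better allele or local rescue.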